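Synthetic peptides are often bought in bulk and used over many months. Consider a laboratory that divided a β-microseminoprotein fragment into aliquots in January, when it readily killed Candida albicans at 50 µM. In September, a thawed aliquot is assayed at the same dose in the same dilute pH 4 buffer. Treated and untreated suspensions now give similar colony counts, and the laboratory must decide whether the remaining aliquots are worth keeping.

Conventionally, no difference from buffer means spoiled peptide, but that reading overlooks reversible inhibition. Stored β-microseminoprotein peptides probably bind trace calcium, even when none is deliberately added, and EDTA can restore their activity. Repeat the assay with 50 µM peptide premixed with 50 µM EDTA, alongside 50 µM EDTA alone to account for chelator toxicity. Percent killing equals 100 × (1 − mixture colonies / EDTA-only colonies). Because the extent of recovery is poorly documented, compare against fresh peptide of identical sequence. Aliquots that pass remain usable wherever EDTA is acceptable.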